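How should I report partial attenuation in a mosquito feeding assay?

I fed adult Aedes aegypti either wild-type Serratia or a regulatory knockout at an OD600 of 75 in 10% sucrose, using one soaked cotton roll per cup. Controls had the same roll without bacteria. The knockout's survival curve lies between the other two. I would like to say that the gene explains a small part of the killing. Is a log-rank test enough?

That conclusion could understate the gene's role and overstate the harm done by the knockout. Your exposed mosquitoes had no clean drink, so their deaths may reflect water restriction as well as infection. The control cannot correct for this, because plain sucrose doubles as clean water.

Nor can you assume that both strains are affected equally. Water may extend median survival by just a few days with a wild type, yet by well over a week with an attenuated strain, possibly up to control levels. I would rerun it as follows.

1. Fit cups in every treatment with two feeders, one containing 10% sucrose with or without bacteria and one containing sterile water. Space them so that nothing wicks across.

2. Leave water available for the whole assay, replacing it daily. Renew the sugar on a common schedule, and never put clean sugar beside the suspension.

3. From the same cohort, set up matching cups without water for both strains and the control. If you cannot manage both sets, keep the watered one.

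4. Confirm infection under both conditions, since water may reduce intake. Plate about six guts per group from spare cups on selective agar at 24 to 48 hours. Aim for at least four positives per exposed group and none in controls. Count gut bacteria later to check for clearance.

5. For each treatment, calculate water effect = median survival with water − median survival without water. Test the strain-by-water interaction in a survival model accounting for cup and cohort, and report the conditions separately.

Excess deaths that persist with water are unlikely to be from thirst alone. Better survival with unchanged gut loads points toward water stress, whereas lower loads leave reduced exposure or clearance as possibilities.

The evidence covers little beyond one colony and bacterial background, the mechanism is untested, and the effect is not established at low doses. Your paired cups will show its size under your own humidity and feeding schedule.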